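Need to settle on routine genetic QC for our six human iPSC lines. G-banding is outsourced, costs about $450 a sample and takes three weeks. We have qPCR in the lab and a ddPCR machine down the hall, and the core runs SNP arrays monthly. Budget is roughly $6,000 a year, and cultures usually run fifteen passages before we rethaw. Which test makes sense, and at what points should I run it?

I'd use the core's SNP array as your main test, with ddPCR for quick checks and G-banding reserved for master banks. Arrays catch small copy number changes and copy-neutral loss of heterozygosity, but miss balanced rearrangements and mosaicism below roughly 10 to 20%.

1. At master banking, run an array and G-band 20 metaphases per line. G-banding all six costs $2,700 once, and you can skip banks already karyotyped. The array also gives you an identity fingerprint.
2. Array each working bank, and freeze enough vials that every rethaw comes from tested stock.
3. During culture, run ddPCR at about passages five, ten and fifteen after thawing. Cover 20q11.21 (BCL2L1), 12p, 17q and 1q, adding X if affordable. The common 20q gain is usually too small for G-banding.
4. After editing or single-cell cloning, array the clones you intend to keep. Do the same for the final passage behind key experiments.
5. Test immediately if a line grows faster, survives dissociation better or differentiates poorly.

Assuming about $150 an array, which you should confirm with the core, the first year could be $2,700 for G-banding, $1,800 for twelve arrays and $1,500 for ddPCR and mycoplasma testing. In later years, put the G-banding money towards arrays at passage fifteen and new clones.

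Your qPCR is a reasonable substitute if ddPCR access is awkward, though it is less precise for mosaic gains. With either, include known normal DNA and a reference locus on a rarely affected chromosome, such as 4. A gain in 20% of cells reads as only 2.2 copies, so run replicates and repeat borderline results a few passages later.

If a gain is confirmed, discard the culture and check the bank before rethawing. Freeze a cell pellet at every split, so you can date any change and tell which experiments it touched.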